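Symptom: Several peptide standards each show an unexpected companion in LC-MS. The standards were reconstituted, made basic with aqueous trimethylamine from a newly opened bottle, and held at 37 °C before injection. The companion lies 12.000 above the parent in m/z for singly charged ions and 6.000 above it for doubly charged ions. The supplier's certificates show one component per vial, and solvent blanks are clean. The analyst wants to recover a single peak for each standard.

Pretreat the trimethylamine solution with n-propylamine at 7–9 mol% of the trimethylamine, and let it stand for 20 minutes at room temperature before it touches peptide. For 100 mM base, that means 7–9 mM n-propylamine. If amine-reactive labeling follows, change the base instead, since primary amines consume label.

The likely culprit is formaldehyde in the reagent, which forms an N-terminal Schiff base with a net gain of one carbon. Triethylamine and tripropylamine carry their own aldehydes and give +26.016 and +40.031 Da. Replacing or distilling the reagent is not a dependable cure, and a blank has no peptide to reveal the reaction.

Verify the fix by preparing one standard without base, with untreated base and with pretreated base. Only the untreated base should produce the companion, whose b ions should be shifted while its y ions are not. Peptide spiked with formaldehyde serves as a positive control.

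Yields at millimolar base concentrations are not established and may be small, so measure the companion under your own conditions. Do not count on an acidic mobile phase to remove it.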